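An antiserum raised in a knockout animal can still recognize a paralog that the animal expresses. When you study one member of a conserved protein family, don't count on the host's self-tolerance to make your serum specific. Serum raised against a conserved part of GGA3 in GGA3-null mice also binds GGA1 on denaturing immunoblots, although those mice make GGA1. The extra band appears even in brain, where the target is abundant.

Why tolerance doesn't prevent this is unknown. Whether the cross-reaction extends to fixed cells, immunoprecipitation or other protein families isn't established, so check in your own assay.

Your cells may also hold almost none of the target. GGA3 is well expressed in mouse brain and human fibroblasts, but is barely detectable or undetectable in mouse dermal fibroblasts, which express GGA1 well. Where the target is scarce, convincing staining could come almost entirely from a paralog. Overlap with a compartment marker cannot distinguish two proteins that share that compartment. Blank pre-immune serum cannot either, because it misses cross-reactive antibodies that arise through immunization.

Before interpreting staining, make three checks.

1. Blot your exact cells beside a target-rich tissue, and probe for every family member. Don't infer expression from another species, tissue or age. To compare paralog amounts, include purified standards. A workable loading is 2–8 ng of standard beside 25 µg of lysate, adjusted to bracket your signals.

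2. Assign each band genetically in a tissue that expresses both proteins. The target band vanishes in the target knockout. A band that persists there, weakens in a paralog heterozygote and vanishes in the paralog knockout belongs to the paralog.

3. Even if the blot looks clean, stain wild-type and target-null cells identically: signal that persists in the null cells is not the target. Knockdowns are a fallback, though they leave some protein behind. With either, confirm by blotting that paralog levels are unchanged, since losing a cross-reacting paralog would also weaken the staining.

A cross-reactive serum remains usable on blots where the assigned bands separate. If cross-reaction interferes with your assay, first try adsorbing the serum against purified paralog, then repeat the checks to see whether it worked. If the target is undetectable, try cells that express it well.

Claim a location for the target only once the staining disappears in matched cells that lack it but retain its paralogs. Until then, report only that the serum labels the compartment, and name any expressed paralog as a possible source, especially where the target is scarce.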